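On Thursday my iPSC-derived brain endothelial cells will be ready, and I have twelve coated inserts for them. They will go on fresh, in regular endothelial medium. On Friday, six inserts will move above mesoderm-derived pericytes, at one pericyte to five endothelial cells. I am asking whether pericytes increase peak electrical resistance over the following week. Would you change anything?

Yes, include 10 µM Y-27632 in all twelve inserts on Thursday and remove it 24 hours later. Even never-frozen cells lose around half their peak resistance without this ROCK inhibitor, while still looking healthy. Pericytes win that half back, most plausibly by easing the aftereffects of replating, but they do not measurably lift treated cells. Your present plan could therefore show a twofold benefit that hinges on Thursday's medium. Count only a rise above the six treated monocultures as extra tightening.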